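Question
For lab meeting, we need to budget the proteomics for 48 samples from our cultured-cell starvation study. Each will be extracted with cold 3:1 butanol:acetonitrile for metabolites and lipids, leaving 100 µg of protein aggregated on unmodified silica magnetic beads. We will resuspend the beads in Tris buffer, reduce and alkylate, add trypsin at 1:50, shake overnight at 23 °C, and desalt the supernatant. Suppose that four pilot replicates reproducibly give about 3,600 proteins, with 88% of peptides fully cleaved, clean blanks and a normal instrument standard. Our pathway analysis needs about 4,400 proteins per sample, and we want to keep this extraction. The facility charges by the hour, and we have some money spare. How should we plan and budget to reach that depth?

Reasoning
Going from 3,600 to 4,400 proteins is a gain of 22%, and the natural purchase is a longer gradient. Identifications rise much more slowly than run time, though, so you might need an extra hour or two on every sample, or 50 to 100 hours in all. That is worth paying only if the missing proteins are reaching the vial.

Instrument trouble and carryover are unlikely, given the standard and blanks. Sheer quantity should not limit you either, since even 10% recovery supplies ten typical nanoflow injections. And 2 µg of trypsin is an ordinary dose, with 88% full cleavage showing that it works.

But that percentage describes only the peptides that left the beads. Your protein is a solvent-denatured aggregate, and cool Tris without a solubiliser does little to open it. Trypsin must work inward from the surface, probably at less than half its rate at 37 °C, while released fragments get all night to be cut to completion. Slow release followed by fast cleavage would give excellent cleavage statistics and reproducible counts while leaving poorly accessible proteins behind. Bare silica could add to the loss, because it is negatively charged at digestion pH and can hold both trypsin and basic peptides.

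I think incomplete release is the better first bet, although your pilot does not prove it. Testing it costs far less than lengthening 48 runs, and leaves your extraction untouched.

Make eight equal extracts from spare pooled cells. Digest four as before. Heat and sonicate the other four in Tris with 1% deoxycholate, cool them, digest at 37 °C, and remove the detergent by acid precipitation before desalting. Measure peptide yields and inject equal amounts on the current gradient. Reinject the better set on a gradient twice as long, so that you know what extra time buys.

Budget about 16 current-run equivalents for this pilot, plus 48 standard runs and your usual quality controls. Hold the spare money, and spend it on longer gradients only if the improved digest still falls short of 4,400.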